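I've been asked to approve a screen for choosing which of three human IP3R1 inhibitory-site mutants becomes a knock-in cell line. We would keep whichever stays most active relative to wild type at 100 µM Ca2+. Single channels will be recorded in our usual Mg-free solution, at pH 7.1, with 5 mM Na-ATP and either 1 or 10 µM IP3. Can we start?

Two IP3 levels look thorough, yet another regulator stays at full strength in both. Candidates ranked under such a strong influence may tie even when they really differ. Free ATP shapes this receptor's Ca2+ response, and 5 mM dwarfs its EC50 of around 150 µM. I could end up choosing on noise, or discarding three useful mutants.

The plan needs changing. That much free ATP can make an inhibition-defective IP3R1 look wholly normal at either IP3 level, though nobody has established why. We'll rank at 100 µM ATP and 1 µM IP3, with 5 mM ATP as the secondary arm. Lower ATP shifts the curve rightward, so I'll map wild type through 10, 30, 100 and 300 µM Ca2+, buffering and measuring each solution afresh, and score the mutants where its activity falls.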